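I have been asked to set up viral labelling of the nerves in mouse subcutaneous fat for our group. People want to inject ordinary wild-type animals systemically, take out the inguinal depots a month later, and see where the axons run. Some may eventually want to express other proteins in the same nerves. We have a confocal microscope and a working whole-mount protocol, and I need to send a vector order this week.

The standard move would be AAV9-hSyn1, and its flaw is that in this fat it can skip the very axons we care about, those positive for tyrosine hydroxylase (TH) or CGRP. I cannot argue from their synapsin content, because they mostly have the protein and still go unlabelled. Nor can I count on an anti-GFP antibody to recover them.

So I will order AAV9-EF1α-GFP and accept some glowing adipocytes. It should reach both classes with less clutter than CAG. I can trace around a bright cell, but I cannot trace an invisible axon. Each mouse gets 1e12 vector genomes retro-orbitally, followed by a four-week wait.

Reports from different labs conflict and the evidence is only qualitative, so I need my own check. I will stain for GFP, TH and CGRP, include saline mice, and work out how much of each class is green in bundles, beside vessels and in parenchyma.

Anyone needing expression confined to neurons can keep EF1α and use a Cre-dependent version in a driver line, with Cre-negative controls.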